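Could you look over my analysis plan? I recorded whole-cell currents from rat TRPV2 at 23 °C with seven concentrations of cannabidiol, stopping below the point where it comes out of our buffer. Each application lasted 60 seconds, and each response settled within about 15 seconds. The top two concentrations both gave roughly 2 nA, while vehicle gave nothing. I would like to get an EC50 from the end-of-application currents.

Go ahead with those recordings. A weak, poorly soluble agonist can give TRPV2 currents that are tiny or keep climbing for minutes, and that calls for one agonist-free heat ramp to about 60 °C followed by dosing at 42 °C. Your responses settle well before each application ends, so you already have steady-state values and need no heating.

Subtract the baseline, average the last few seconds at each concentration c, and fit I = Imax/[1 + (EC50/c)^h], where h is the Hill coefficient. Report the EC50 at 23 °C with your recording voltage.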